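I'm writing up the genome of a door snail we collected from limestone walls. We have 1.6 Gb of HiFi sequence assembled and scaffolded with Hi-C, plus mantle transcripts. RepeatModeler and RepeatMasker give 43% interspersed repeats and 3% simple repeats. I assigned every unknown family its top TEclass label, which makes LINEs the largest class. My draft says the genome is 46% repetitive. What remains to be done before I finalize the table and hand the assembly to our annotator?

Treat 46% as incomplete for now. Long reads can assemble large satellite arrays, but your library was built to find interspersed elements, and RepeatMasker's internal tandem search concentrates on short units. In an array-rich gastropod, something like a quarter of the assembly can slip through. The evidence for that scale is narrow, so find your own figure as follows.

First, confirm that your RepeatMasker run used a library with LTR discovery and curated molluscan Dfam families. Hardmask its interspersed hits in a duplicate assembly to prevent recounting.

Second, and most importantly, put the duplicate through standalone Tandem Repeats Finder, parallelized by scaffold, using `2 7 7 80 10 50 500 -d -h -l 10`. Repeat one chromosome with 2000 in place of 500, and switch throughout if coverage rises noticeably.

Third, convert the output to zero-based BED and merge it, because the same array is often called at multiple periods. Your total is the number of bases covered by either tandem or RepeatMasker intervals, divided by assembly length. Show the newly found tandem bases as their own table row.

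Fourth, softmask the original FASTA over those combined intervals using `bedtools maskfasta -soft`. Send that version to your annotator once you have checked that coding exons supported by your mantle transcripts mostly remain unmasked. Avoid claiming better gene models, since that effect has not been measured.

Fifth, get a second classification from HiTE, which favors intact elements, and report each class as a range even if the interspersed totals match. Forcing labels onto every unknown family may have inflated your LINEs, so call those assignments provisional.

Finally, dot-plot the unmasked remainder against itself to catch surviving arrays. Draw separate tandem and interspersed tracks along the chromosomes, paying attention to the ends. Tabulate unplaced scaffolds apart, as they may be mostly repeats, and screen long, repeat-poor ones for bacterial origin before fixing the denominator.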